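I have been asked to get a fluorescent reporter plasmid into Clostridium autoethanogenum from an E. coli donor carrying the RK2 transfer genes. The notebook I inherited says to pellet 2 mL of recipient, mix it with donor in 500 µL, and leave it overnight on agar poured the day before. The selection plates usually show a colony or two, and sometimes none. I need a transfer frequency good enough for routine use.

What does transfer physically need? Donor and recipient must stay in contact, and half a millilitre on new agar probably leaves them floating. Repeating that recipe would keep them just as wet, so I will deal with the water first.

I will leave rich, antibiotic-free 1.5% agar plates unsealed and inverted at 37 °C for two days, then make them anaerobic. Transfer may reach only a few recipients per million, so I also need far more cells: 40 mL of recipient at OD600 0.2–0.3 and 40 mL of donor at 0.2–0.5. After washing the donor anaerobically, I will combine the pellets in about 100 µL and spread them. The plates will spend 12–20 hours anaerobic at 37 °C, unbagged, so that the mixture dries completely. Then I will scrape up the cells and embed them in selective low-melting agarose.

This advice rests on limited work in the close relative C. ljungdahlii. To check it here, I will split one mixture across fresh and dried plates at two volumes, with equal cell numbers, in triplicate, and compare transconjugants per recipient.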